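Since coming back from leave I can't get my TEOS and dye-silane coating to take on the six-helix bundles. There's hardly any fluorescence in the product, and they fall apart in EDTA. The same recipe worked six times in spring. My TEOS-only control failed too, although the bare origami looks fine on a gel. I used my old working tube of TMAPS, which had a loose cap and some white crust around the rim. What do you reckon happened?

Your TMAPS has almost certainly gone off. A loose cap lets moisture in and methanol out, and the white crust fits hydrolyzed, condensed silane. TMAPS primes the DNA for silica growth, so losing it explains both the weak fluorescence and the EDTA sensitivity. Assuming your TEOS-only control also used TMAPS, it explains that too.

I would work through the suspects in this order:

1. Replace the TMAPS with an unopened or well-sealed stock. Don't filter the old tube or add extra, since its active concentration is unknown and oligomers can aggregate origami.
2. Try fresh TEOS, which also hydrolyzes in storage and was common to both failures.
3. Remake the buffer and match the pH and magnesium to your spring notes. Origami can look fine on a gel under conditions that coat poorly.

You can settle it in one run with three small, dye-free reactions in fresh buffer: both silanes fresh, fresh TMAPS with old TEOS, and old TMAPS with fresh TEOS. Challenge each with EDTA as usual. If only the last fails, you have your answer. If all fail, check the origami concentration, since the ratio of TMAPS to phosphate matters, along with mixing and temperature.

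Once coating works, add the dye-silane back, replacing it if the product is stable but dim. Store the new TMAPS in small, tightly sealed aliquots with desiccant, and let cold tubes warm before opening.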